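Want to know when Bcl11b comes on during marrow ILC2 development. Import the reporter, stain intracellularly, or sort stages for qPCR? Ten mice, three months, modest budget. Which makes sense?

Stain intracellularly. It gives you the fraction of cells expressing Bcl11b at each stage for the price of a few antibodies. Importing the reporter could take your whole three months, and bulk qPCR can't distinguish a few cells switching on fully from all of them expressing a little.

Use the rat anti-Bcl11b (Ctip2) clone 25B6, directly conjugated, with a Foxp3 buffer kit. Stain surface markers and viability first, fix for 30 to 60 minutes, then stain nuclear targets for about an hour at room temperature. I'd divide the mice like this:

- Use two to titrate the antibody and check that your surface panel survives fixation. Their thymuses provide an excellent control, because Bcl11b comes on during DN2 and is high by DN3.
- Use five, analysed individually over two days, for the main experiment. Take femurs, tibias and pelvis, deplete lineage-positive cells, and aim for at least 200 events per stage.
- Keep three for a repeat or qPCR confirmation.

Within Lin⁻ CD127⁺ cells, compare CLPs (Flt3⁺ α4β7⁻), the earlier helper ILC progenitors (Flt3⁻ α4β7⁺ ST2⁻ PD-1⁻ IL-25R⁻), ILCPs (Flt3⁻ α4β7⁺ PD-1⁺ PLZF⁺ IL-25R⁻) and ILC2Ps (ST2⁺, mostly CD25⁺). Between the last two, take Flt3⁻ ST2⁻ IL-18Rα⁺ IL-25R⁺ cells and split them into early (PD-1⁺) and late (PD-1⁻) committed precursors. Don't gate these on α4β7, which falls as IL-25R appears. I'd expect negative CLPs, onset around the time ILCPs gain IL-25R, and mostly positive ILC2Ps. Include GATA3 if you can, since plotting Bcl11b against it, IL-25R and PLZF will place the onset more finely.

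Set the threshold with B cells as well as an FMO, because FMOs underestimate nuclear staining background. Save a little undepleted marrow for this, which also supplies T cells as positives.

If the stain is too dim, fall back on sorting 200 to 500 cells per stage straight into lysis buffer for qPCR with preamplification. That is also the better approach if you specifically care about transcription starting before protein appears. The reporter becomes worthwhile when you need live Bcl11b⁺ and Bcl11b⁻ cells to test their fate, and even then I'd first ask a lab that has it to ship bones overnight.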